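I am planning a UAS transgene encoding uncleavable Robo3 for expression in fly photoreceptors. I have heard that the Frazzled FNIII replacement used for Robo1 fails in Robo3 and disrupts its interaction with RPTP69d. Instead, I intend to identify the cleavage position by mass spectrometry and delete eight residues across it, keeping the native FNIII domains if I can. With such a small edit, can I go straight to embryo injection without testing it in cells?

No. Yours is the right thing to try first, but eight missing residues might leave cleavage intact or disturb the partner interaction.

What you heard is correct for cultured cells. The replacement makes no difference to Robo3's cleavage pattern, and RPTP69d no longer detectably comes down with it. RPTP69d also stops increasing the receptor's surface fraction, most likely as a result of that lost contact. What breaks the contact is unclear, so keeping the FNIII domains is no guarantee of keeping it.

Put your deletion and wild type into S2 cells, each with either RPTP69d or empty vector. Run westerns on conditioned medium and lysates, and do the co-IP. Biotinylate the surface and take the ratio of pulled-down to input Robo3. You want less ectodomain in the medium, retained binding, and a ratio that still goes up with RPTP69d.

If you get all three, inject, and look at cleavage again in the flies' neural tissue. If you miss one, hold the injection and try another edit near the site.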